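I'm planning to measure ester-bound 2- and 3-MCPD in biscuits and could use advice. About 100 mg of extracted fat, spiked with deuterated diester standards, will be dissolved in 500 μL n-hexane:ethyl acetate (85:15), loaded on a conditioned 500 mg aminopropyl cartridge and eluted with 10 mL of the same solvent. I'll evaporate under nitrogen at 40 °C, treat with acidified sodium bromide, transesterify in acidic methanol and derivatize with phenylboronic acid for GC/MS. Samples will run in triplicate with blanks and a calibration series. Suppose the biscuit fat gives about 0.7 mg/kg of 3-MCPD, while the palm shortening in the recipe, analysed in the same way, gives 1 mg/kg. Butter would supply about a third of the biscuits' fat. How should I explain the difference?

I'd begin with the fat balance. Butter normally contains very little bound MCPD, since these esters form mainly during high-temperature oil refining. If shortening supplies two thirds of the fat at 1 mg/kg, I expect about 0.67 mg/kg. Before trusting that agreement, I want to see whether any step could treat the two fats differently.

The cartridge is my first question. It is there to hold back monoacylglycerols, so could it hold MCPD esters too? The diesters have no free hydroxyl and elute readily with the triacylglycerols. Monoesters have one, and the diester standards wouldn't correct for their selective loss. However, they behave much like diacylglycerols, which 15% ethyl acetate elutes from aminopropyl silica, and 10 mL is many bed volumes. They are also usually the minor fraction in refined palm fat. To create this gap, the cartridge would have to remove 30% of the biscuit's bound MCPD while sparing the shortening's, which I find implausible.

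Next I follow the remaining steps. Nitrogen at 40 °C won't evaporate long-chain esters, and it removes the ethyl acetate before transesterification. Acidified bromide converts glycidyl esters into bromopropanediol esters, which are measured separately. Chloride carried into that step could create extra MCPD, but salt should largely stay behind during fat extraction and cleanup, and it would push the biscuit result upward. Losses during methanolysis and phenylboronic acid derivatization are tracked by the deuterated standards. None of this suggests a selective shortfall.

I would therefore explain the difference as dilution of the palm shortening by butter fat. The measured 0.7 mg/kg matches the predicted 0.67 mg/kg within ordinary analytical uncertainty, so it gives no evidence of appreciable net formation or destruction during baking. I'd report both values per kilogram of fat, and run the butter once to confirm its negligible contribution.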